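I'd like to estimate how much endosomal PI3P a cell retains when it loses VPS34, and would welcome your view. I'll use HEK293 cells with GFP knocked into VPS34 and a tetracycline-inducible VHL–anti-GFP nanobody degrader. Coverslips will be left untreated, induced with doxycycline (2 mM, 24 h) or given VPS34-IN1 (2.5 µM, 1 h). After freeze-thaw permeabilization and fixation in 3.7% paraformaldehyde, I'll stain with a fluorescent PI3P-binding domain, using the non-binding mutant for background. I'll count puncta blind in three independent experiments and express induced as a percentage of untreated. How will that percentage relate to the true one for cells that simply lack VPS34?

Let's go through what touches these cells. Freeze-thaw releases cytosol and can disturb endosomes, while paraformaldehyde fixes proteins but leaves lipids largely unfixed. All coverslips share those steps, so losses should mostly cancel. The probe arrives after fixation and cannot sequester PI3P in living cells, and its mutant covers background. VPS34-IN1 and its solvent should be unremarkable over an hour.

Then we reach doxycycline, which only the induced cells receive. At 2 mM we have roughly 1 mg/ml, about a thousand times a usual inducing dose. Mitochondrial translation is already inhibited at tens of micromolar or less. At millimolar levels, the drug also rivals the medium's calcium and magnesium, which it chelates, and it is fluorescent. After 24 hours we should expect severe toxicity, with rounding, detachment and disturbed endosomes in the survivors. That could change puncta as much as losing VPS34 does, and neither the mutant probe nor the inhibitor controls for it.

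We also need to ask what the degrader leaves behind. VPS34 is an enzyme, so a small surviving fraction could sustain appreciable PI3P and push our percentage above that of a true null.

As written, then, the percentage will not be a usable estimate. We would be scoring poisoned survivors, if enough remain, and could not reliably assign even the direction of the error. We should check whether 2 mM was meant to be 2 µM or 2 µg/ml, titrate around 0.1 to 2 µg/ml, and give the same dose to knock-in cells lacking the degrader. After blotting for residual VPS34, we can treat the new percentage as a likely upper estimate. Adding VPS34-IN1 to induced cells will show how much of it still depends on VPS34.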